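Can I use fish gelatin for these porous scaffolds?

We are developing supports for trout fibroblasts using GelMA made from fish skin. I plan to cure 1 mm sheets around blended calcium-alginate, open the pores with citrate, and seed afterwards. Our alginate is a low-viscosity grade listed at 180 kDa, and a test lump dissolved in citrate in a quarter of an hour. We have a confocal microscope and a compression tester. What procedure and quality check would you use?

The figure that stands out is 180 kDa. Your lump dissolved because citrate removed its calcium, but inside a sheet the freed chains also have to cross the GelMA network. Chains that long can still be there after two days. The most useful change is to cut them to around 16 kDa first.

1. Keep 20 mg/mL aqueous sodium alginate stirring at 80 °C for three days in a covered vessel.
2. Dialyze against water in 3.5 kDa tubing, because a 12–14 kDa cutoff risks losing the short chains. Freeze-dry. A 20 g batch takes 8–10 days, so consider making less.
3. Redissolve to 20 mg/mL, gel in 13 mg/mL calcium chloride and blend for 30 seconds. Centrifuge gently for five minutes and keep the particles.
4. Add 16 g of wet particles per gram of dry GelMA to a 10% w/v GelMA solution containing LAP.
5. Cast 1 mm thick, cool at 5 °C for 15 minutes, and expose to 365 nm light at 10 mW/cm² for ten minutes. Fish GelMA may not set on cooling, so watch for settling.
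6. Leach at 37 °C for 48 hours in phosphate-buffered saline containing 55 mM sodium citrate. Rinse before seeding, as this soak is only suitable for cell-free gels.

Use the confocal for your quality check. Make pilot sheets from fluorescein-labeled alginate, with an undegraded control, and image them before and after leaching, especially at the center. If fluorescence lingers, extend the soak and check chain length by gel permeation chromatography if you can. Compression will mislead you, because partly and fully leached gels are similarly soft. Pore interconnection needs its own test.

Do run that pilot, since findings from other labs are mixed. The support is qualitative, comes from small discs of one formulation, and establishes neither a size threshold nor the absence of traces.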